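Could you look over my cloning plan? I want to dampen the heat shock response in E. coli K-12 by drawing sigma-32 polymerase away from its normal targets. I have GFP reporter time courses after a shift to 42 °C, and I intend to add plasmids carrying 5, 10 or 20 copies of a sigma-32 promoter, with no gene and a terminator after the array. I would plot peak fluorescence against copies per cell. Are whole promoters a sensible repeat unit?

Yes, keep them whole. Promoter context is a concern when decoying a repressor such as TetR, which is sequestered better by bare, spaced operators than by equally many inside promoters. Your target is sigma-32 polymerase, whose binding site is the promoter itself, so stripping out the promoter elements would remove your decoy.

Build the three lengths as planned, and calculate sites per cell as promoter repeats × plasmid copy number. Run the temperature shift beside an empty-backbone control, record growth, and plot peak fluorescence against that count. Choose the shortest array that dampens the response enough.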